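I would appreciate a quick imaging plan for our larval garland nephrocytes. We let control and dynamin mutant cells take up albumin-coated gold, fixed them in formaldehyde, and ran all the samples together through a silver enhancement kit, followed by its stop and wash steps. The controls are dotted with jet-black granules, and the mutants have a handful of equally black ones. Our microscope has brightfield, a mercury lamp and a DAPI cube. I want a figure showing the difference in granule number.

Ordinary brightfield photography is the natural first choice, and it is right here. A timed UV exposure helps when silver inclusions are yellowish and need browning to become visible, as can happen after silver nitrate feeding. Your enhancement has already deposited black metallic silver, so you can leave the mercury lamp off. Set the camera on a control, keep those settings for both genotypes, and take focus stacks through the cells. Count granules per cell on coded images, and check the background in enhanced cells that received no gold.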